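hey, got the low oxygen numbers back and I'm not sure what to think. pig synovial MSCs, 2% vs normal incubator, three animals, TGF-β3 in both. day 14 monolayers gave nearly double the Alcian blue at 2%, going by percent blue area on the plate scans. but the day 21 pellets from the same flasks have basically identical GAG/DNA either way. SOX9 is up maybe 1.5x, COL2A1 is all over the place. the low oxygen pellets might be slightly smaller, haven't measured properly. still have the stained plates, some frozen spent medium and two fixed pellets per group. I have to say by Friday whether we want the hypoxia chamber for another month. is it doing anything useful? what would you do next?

There's no convincing benefit so far, and I'd let the chamber go unless your leftovers show one. Blue area also tracks cell coverage, and 1.5x SOX9 with erratic COL2A1 is weak, so trust the pellets.

This week I'd do the following:

- Look at the stained plates for denser cell coverage at 2%. At 20×, also check whether the extra blue is inside or between cells, since scans count both but only extracellular stain is matrix.
- Plot GAG and DNA per pellet separately, paired by pig, since the ratio can hide both falling.
- Measure the fixed pellets and send them today for safranin O and collagen II. Add collagen X if possible, as hypoxia may reduce hypertrophy without raising GAG.
- Run DMMB on spent medium, with standards in fresh medium, to catch escaped GAG.

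Better histology or more total GAG would justify another month for one replicated pellet run. Start expanding cells now so it fits.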